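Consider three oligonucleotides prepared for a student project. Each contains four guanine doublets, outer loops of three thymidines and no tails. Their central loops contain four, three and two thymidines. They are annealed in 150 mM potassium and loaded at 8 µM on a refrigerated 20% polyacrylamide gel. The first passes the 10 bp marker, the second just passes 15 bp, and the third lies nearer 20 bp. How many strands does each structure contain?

The first two behave like monomers, a basket and a clockwise chair. The third cannot be assigned from this gel. It looks like a dimer, but a single strand whose three lateral loops progress anticlockwise can trail even unfolded DNA and share a position with multistranded forms.

Begin with annealed samples kept cold for a fortnight. Mark the unfolded position with each oligonucleotide in lithium, remembering that unfolded DNA moves slightly more slowly in potassium.

Four observations then decide the count. The first is imino proton chemical shift. A two-tetrad monomer has eight resonances, several beyond 12.0 ppm, whereas multimers have at most about two above 11.7 ppm. Eight peaks alone prove nothing, since a symmetric dimer matches that number. The second is exchange in D2O, where such monomers lose every imino signal at once and multimers keep some until morning. The third is thermal reversibility, measured near 8 µM at 295 nm and 0.2°C per minute. Separated heating and cooling curves point to association, while coincident curves merely favour a monomer. The fourth is the response to separate tenfold reductions in DNA and potassium. Peaks whose share rises belong to monomers, and reducing potassium is often more revealing.

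Always allow for concentration. The dimer-to-monomer ratio is the association constant multiplied by free monomer concentration, so multimers detected at 400 µM need not explain an 8 µM band.

Next, examine circular dichroism at 265 nm. Expect a deep trough for the basket and shallow ones for chairs, and check against the loops. Central lengths of four, three and two here suggest basket, clockwise chair and anticlockwise chair respectively. Few slow chairs have been assigned, and circular dichroism cannot exclude hybrids, so verify topology by two-dimensional NMR.

State each count with its concentrations and evidence. Other salts, flanking bases or paired loops may change these patterns, and three-tetrad monomers need different NMR criteria.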